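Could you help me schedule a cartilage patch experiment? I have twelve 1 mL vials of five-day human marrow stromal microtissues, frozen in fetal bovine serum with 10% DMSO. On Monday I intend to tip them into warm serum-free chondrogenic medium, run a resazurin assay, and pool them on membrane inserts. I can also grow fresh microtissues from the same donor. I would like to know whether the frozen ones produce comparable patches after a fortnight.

Change Monday's thaw before you use all twelve vials. Dropping from freezing serum to none can kill the cells coating each microtissue, possibly by oncotic shock. Those coats become your patch's internal boundaries, so you could get enduring pale seams even with most cells alive.

1. Thaw at 37 °C and keep every solution warm. Wash one vial's contents in 10 mL of 90% serum medium without DMSO.
2. Allow five minutes at 50% serum, followed by five at 10%. Then wash and resuspend in your chondrogenic medium.
3. Process a second vial your original way, and include fresh five-day microtissues. The evidence is preliminary, so you need to measure the difference yourself.
4. Look for dead outer cells by confocal live/dead imaging, alongside an ethanol-killed control. Resazurin can read low after thawing despite good survival.
5. Fuse all groups at 2% oxygen for fourteen days, then compare their boundaries and Alcian blue-positive area fractions.

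Let that pilot decide how you treat the remaining vials. Even well-washed stromal patches may be a little paler than fresh ones.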